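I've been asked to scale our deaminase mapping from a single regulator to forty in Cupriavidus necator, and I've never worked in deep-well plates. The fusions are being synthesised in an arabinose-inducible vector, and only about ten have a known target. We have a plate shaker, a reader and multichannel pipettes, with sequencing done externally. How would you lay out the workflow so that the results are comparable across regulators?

I'd pilot the plate format first, then run all forty in three independent batches, with one replicate of each per batch.

1. Pilot your existing fusion and three with known targets. Try 0.01, 0.05 and 0.2% arabinose, checking target amplicons at about 12, 24 and 48 hours as well as your usual induction time. Editing can peak and then fall, probably because edited cells get outgrown. Choose the dose and time with the best editing over background and acceptable growth.
2. Use 0.5 mL in square 2 mL wells with breathable seals at 30 °C. Shake at about 800 to 1,000 rpm for a 3 mm orbit, or 300 rpm for 25 to 50 mm. If editing lags behind flasks, use 24-well blocks.
3. Randomise positions within the inner sixty wells and fill the edges with medium. Include empty vector, deaminase alone and your existing fusion in triplicate on every plate.
4. Start replicates from separate colonies, dilute precultures to the same OD, and keep induction timing and any passaging fixed. Record induction and harvest ODs, and freeze spare pellets.
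5. Extract DNA identically and request about 100-fold coverage from one provider. Review the first batch before submitting the rest.
6. Call sites at matched depth against deaminase alone, requiring support in two replicates.

Use the ten known regulators to set thresholds. Compare target lists rather than raw editing percentages, which also depend on expression and sequence context. For blank fusions, check expression and whether an effector is needed. Always spin plates before unsealing to avoid cross-contamination.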